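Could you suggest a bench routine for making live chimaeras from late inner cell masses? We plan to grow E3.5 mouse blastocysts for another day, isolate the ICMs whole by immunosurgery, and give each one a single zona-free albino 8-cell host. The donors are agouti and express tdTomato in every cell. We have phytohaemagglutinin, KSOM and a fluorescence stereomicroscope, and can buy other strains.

Your method has to cope with a lopsided piece of tissue being wrapped from one side. Whatever starts on the far side may never get covered, particularly if it is already an epithelium. The likely, though unproven, reason is that a second epithelium cannot advance across it.

Your ICMs will have a layer of primitive endoderm on one face. Left pointing outward, it remains where the host should lay down trophectoderm, giving blastocysts that implant but yield no pups. Uniform tdTomato won't tell you which face is which, so you would probably waste many embryos.

Get donors with a live endoderm reporter, such as Pdgfra-H2B-GFP, and set the endoderm against the blastomeres, leaving the epiblast outermost. Do the turning under fluorescence in M2 with 300 µg/ml phytohaemagglutinin, before the two touch. Let them adhere, rinse, and look again in the culture drop in case the ICM has rolled. If you must keep your present donors and can give up the late stage, use E3.5 ICMs, which need no orienting.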